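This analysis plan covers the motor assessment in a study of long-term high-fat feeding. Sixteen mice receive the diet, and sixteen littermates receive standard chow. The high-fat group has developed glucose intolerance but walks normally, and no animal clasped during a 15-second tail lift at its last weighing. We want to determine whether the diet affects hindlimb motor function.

Mildly impaired mice may stay spread for two minutes before gradually closing, so the brief lifts cannot establish absence. With ethical approval, we will film one continuous six-minute tail suspension per mouse, stopping for distress. A scorer using coded videos will measure the angle between the hindlimbs at 1–2 and 4–5 minutes. The late angle will be the primary outcome. These windows come from one inherited neuropathy model, so we will plot every minute and check that controls mostly remain spread. Body weight could affect posture, so narrowing will require corroboration by nerve conduction.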